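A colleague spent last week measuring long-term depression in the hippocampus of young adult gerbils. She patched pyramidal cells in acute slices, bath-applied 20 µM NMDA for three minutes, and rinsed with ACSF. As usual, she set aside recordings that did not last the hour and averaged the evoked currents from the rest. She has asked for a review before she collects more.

NMDA keeps acting in a slice after its supply stops, and some mature neurons never repolarize. Her average may therefore represent only resistant cells.

She should end each application with an immediate five-minute chase of 100 µM APV from a primed line, then rinse, using ACSF with 1.3 mM magnesium and 1 mm ascorbate throughout. Arriving just as NMDA delivery ends, the antagonist stops the stimulus yet permits depression. Controls should receive APV alone.

The protection is supported only qualitatively, in mice, so she should count unrecovered cells in her old and new recordings.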